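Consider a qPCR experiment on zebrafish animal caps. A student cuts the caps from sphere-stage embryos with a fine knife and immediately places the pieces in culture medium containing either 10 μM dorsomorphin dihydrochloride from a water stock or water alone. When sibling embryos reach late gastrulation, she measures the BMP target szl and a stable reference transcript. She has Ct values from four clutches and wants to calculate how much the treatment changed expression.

The response begins with drug reaching cells. In intact embryos, the chorion reportedly weakens this treatment, probably by restricting access, and should be removed first. Cut caps have no chorion and touch the medium directly, so the ordinary calculation applies.

If each PCR cycle doubles the product, starting abundance is proportional to 2^(−Ct). Dividing by the reference gives 2^(−ΔCt), where ΔCt = Ct(szl) − Ct(reference). Dividing treated by control then gives 2^(−ΔΔCt), where ΔΔCt = ΔCt(drug) − ΔCt(water). Average ΔΔCt across clutches, convert it to a fold change, and report that as the treatment's effect.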